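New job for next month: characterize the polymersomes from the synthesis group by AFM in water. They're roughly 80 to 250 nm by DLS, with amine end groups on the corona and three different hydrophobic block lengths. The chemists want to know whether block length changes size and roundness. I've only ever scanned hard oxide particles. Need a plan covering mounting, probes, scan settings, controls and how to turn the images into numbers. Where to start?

I'll start with one batch on freshly cleaved mica, since the protonated amines should stick to its negative surface unaided. I'll apply 50 µL at about 0.05 mg/mL in filtered 10 mM NaCl, pH 6 to 7, for 15 minutes, then rinse gently without ever letting it dry. If little binds, I'll increase the concentration and time. If the vesicles burst into flat patches, I'll weaken the attraction with more salt or try clean glass.

The big change from oxides is force. I need silicon nitride probes of about 0.1 N/m with tips under 20 nm in radius, calibrated each session. PeakForce or QI at 100 to 200 pN is my first choice, with gentle tapping as the fallback. I'll survey at 5 µm, then measure at 2 µm and 512 pixels, around 0.5 Hz. Streaks or vanishing particles mean I should lower the force and speed.

My controls will be a buffer blank, 100 nm amine-modified polystyrene beads to check tip broadening, and one field scanned at rising force and then low force again to reveal squashing or damage. I'll aim for 150 particles per preparation and three independent preparations per block length, in mixed order, with DLS on the same day.

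In Gwyddion, I'll flatten with the particles masked, exclude clumps and edge particles, and extract height, tip-corrected width and outline. Fitting a spherical cap gives the total membrane area, including the base, and from that an equivalent sphere diameter. Roundness needs two numbers, the ratio of short to long axis in plan view and height over base width for flattening. I'll plot the latter against diameter, since larger vesicles may flatten more and fragments can look round. I'll compare medians with preparations as the replicates, expecting smaller sizes than the intensity-weighted DLS values. If coverage is sparse and the large particles are missing altogether, I'll try another surface, because the cap fit can't correct for rupture or selective capture.

The chemists should know that longer blocks usually make stiffer membranes that spread less, so a rounder profile on mica needn't mean a rounder particle in solution. If shape differs, cryo-TEM on one sample of each would settle that and confirm they're hollow.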